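It is easy to dismiss a brain recording too soon. Sample the activity of position-tracking neurons at random, and their collective pattern looks fainter than a simple simulation's. Sample the liveliest moments, and the recording wins. What seemed a property of the contestants depended on a choice imposed on both.

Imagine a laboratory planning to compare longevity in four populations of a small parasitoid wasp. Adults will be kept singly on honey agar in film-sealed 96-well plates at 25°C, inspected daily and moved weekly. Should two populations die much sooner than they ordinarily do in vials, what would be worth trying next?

Here too, subjects of different origin get a single treatment, which will sell short any that tolerate it badly. The weekly move may be sorting the wasps as the sampling rule sorts datasets, making two populations seem inherently frail.

Fruit flies offer a lead, though only a lead. Their sealed wells appear to become dangerously wet, with droplets killing some strains more readily than others. Larger wells, tempting as a defence against drying, do not help and may hurt older flies. Fresh plates every 2–3 days do help. The laboratory should therefore test that interval against weekly moves and vials, in every population and for the whole assay, recording droplets and stuck bodies. If the gaps narrow, all four populations should get the frequent changes.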